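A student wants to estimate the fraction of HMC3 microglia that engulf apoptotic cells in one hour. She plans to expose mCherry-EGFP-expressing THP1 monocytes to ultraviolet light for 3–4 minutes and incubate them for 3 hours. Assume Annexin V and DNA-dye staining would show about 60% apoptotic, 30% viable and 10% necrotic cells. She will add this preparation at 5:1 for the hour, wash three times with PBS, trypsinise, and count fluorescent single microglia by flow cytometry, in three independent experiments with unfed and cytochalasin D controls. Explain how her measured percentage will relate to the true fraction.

If her percentage proved wrong despite clean controls, the first step I'd revisit is feeding an unsorted mixture. Engulfment of live cells would be fluorescent and blocked by cytochalasin D, so neither control would expose it. However, she supplies about three apoptotic cells and 1.5 viable cells per microglial cell. Viable THP1 cells are large, unopsonised, display CD47 and expose little phosphatidylserine, making them poor targets within an hour. Even at a tenth of the apoptotic uptake rate, they would contribute only about 5% of uptake events. A serious error would need comparable rates, which is unlikely. Necrotic cells are fewer still and leak much of their soluble reporter.

The other step those controls cannot see is loss of signal after engulfment. Acid quenches EGFP, so a green or double-positive gate could miss real uptake. However, mCherry tolerates acid and resists degradation well over an hour, so gating on red should miss little beyond very small fragments.

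Attached or free THP1 cells could also score as positive, but washing, trypsin and scatter and singlet gating remove most, and the cytochalasin D sample estimates the remainder.

You can expect her percentage to be a reasonable estimate of the true fraction. She should set the mCherry gate with unfed microglia and subtract the cytochalasin D background. The result is the fraction that engulfed detectable apoptotic material in one hour at this 5:1 ratio, with only small errors likely in either direction.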